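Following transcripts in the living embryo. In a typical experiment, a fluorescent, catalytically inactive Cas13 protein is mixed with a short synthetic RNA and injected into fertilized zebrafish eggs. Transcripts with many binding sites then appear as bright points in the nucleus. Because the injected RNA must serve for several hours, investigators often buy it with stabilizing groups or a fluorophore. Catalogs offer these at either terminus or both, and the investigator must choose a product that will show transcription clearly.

One terminus of this RNA belongs to the direct repeat, the element that Cas13 must recognize. Dyes and stabilizing groups should go on the other terminus, the free end of the spacer. This is the 5′ end for PspCas13b and the 3′ end for RfxCas13d.

Choosing by price, or treating both ends as one would for Cas9, overlooks this asymmetry. Cy3 on the 3′ repeat can leave dPspCas13b unable to label a target that a plain guide would reveal, probably through altered folding or recognition. At the 5′ spacer end, Cy3, 2′-O-methyl phosphorothioate or both generally improve signal-to-noise.

A fluorescent Psp guide is accordingly specified as 5′-Cy3-spacer-repeat-3′-OH. If no dye is required, protecting the three terminal spacer nucleotides suffices for imaging through gastrulation.

Evidence on repeat modifications is sparse, and not all of them need be damaging. Each design should be piloted alongside unmodified and non-targeting guides, with puncta confirmed by single-molecule FISH. Scoring uses the protein channel and excludes nucleolar aggregates, since an inactive guide can fluoresce as brightly as a working one.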